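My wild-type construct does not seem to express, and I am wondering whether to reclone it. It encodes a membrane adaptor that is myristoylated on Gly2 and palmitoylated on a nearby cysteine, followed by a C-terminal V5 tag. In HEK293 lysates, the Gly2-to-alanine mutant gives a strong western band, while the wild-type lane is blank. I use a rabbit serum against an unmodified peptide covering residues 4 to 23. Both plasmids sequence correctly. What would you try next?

Probe those lysates for V5 before recloning. The wild type could be plentiful, because a neighboring myristate can make a protein almost invisible to an N-terminal peptide serum. This can happen with a polyclonal, after SDS treatment, and with Gly2 outside the immunogen. The evidence extends to just one antiserum, so let your controls decide.

If V5 is also missing from the wild-type lane, troubleshoot expression and extraction. If V5 is strong, the protein is there, and you should proceed as follows.

1. Verify myristoylation by labeling with tritiated myristate, since a blank lane cannot establish it.
2. Make the cysteine mutant and the double mutant. Changing Gly2 usually removes both lipids, whereas the cysteine mutant retains myristate alone.
3. Blot dilutions of all four proteins with both antibodies, and compare serum-to-V5 ratios within the linear range.

If the cysteine mutant stays faint with the serum while the double mutant is readily detected, myristate is the likely cause. Use V5 for total expression from then on, and treat the serum as a reporter of unmyristoylated adaptor.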